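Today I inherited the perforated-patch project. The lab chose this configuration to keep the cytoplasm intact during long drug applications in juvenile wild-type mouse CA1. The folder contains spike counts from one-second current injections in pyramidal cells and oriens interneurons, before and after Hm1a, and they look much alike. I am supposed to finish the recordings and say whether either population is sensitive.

These counts come from current delivered at the soma, which probably bypasses dendritic amplification however I gain access. They could therefore hide a real response.

I will stimulate the Schaffer collaterals without blockers, set each cell to four to six spikes per ten shocks at 1 Hz, and keep that intensity through 50 nM Hm1a. I expect spike probability to climb in both populations, including pyramidal cells with their inhibition intact. That expectation comes from whole-cell work, so I will check it against time-matched vehicle in this configuration.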